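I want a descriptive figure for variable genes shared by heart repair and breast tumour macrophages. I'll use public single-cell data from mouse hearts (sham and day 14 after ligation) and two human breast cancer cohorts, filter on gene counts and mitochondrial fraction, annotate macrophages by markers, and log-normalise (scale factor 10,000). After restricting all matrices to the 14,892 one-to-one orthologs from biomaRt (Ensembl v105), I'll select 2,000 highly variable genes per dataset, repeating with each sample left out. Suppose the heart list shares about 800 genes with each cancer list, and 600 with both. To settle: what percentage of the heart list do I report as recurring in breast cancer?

Report about 30% (600 of 2,000) as recurring in both breast cancer cohorts, with about 40% (800 of 2,000) for each cohort separately. The share appearing in at least one is 50% (800 + 800 − 600 = 1,000), but 30% is the best headline because it requires agreement across cohorts.

Could a different ortholog database change this? It would have to alter roughly 100 of the shared genes to move the figure by five points. Mouse–human one-to-one assignments largely agree across resources, with disputes concentrated in duplicated and rapidly evolving families, so a shift that large is unlikely. All matrices are also restricted to the same 14,892 genes before selection, so every heart gene has a possible match. Naming Ensembl v105 is sufficient.

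For scale, two random lists from that set would share about 270 genes, or 13%. Give the leave-one-out range alongside the estimate. The caption can read: "Of 2,000 highly variable one-to-one orthologs in mouse heart macrophages, about 30% were also highly variable in macrophages from both breast cancer cohorts."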